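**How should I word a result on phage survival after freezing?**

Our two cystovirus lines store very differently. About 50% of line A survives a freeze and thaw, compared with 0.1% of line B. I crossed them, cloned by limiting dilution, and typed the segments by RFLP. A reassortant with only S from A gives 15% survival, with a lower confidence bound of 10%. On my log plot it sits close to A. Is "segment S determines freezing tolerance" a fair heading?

Sequence all three segments from the passage you froze, along with the A and B stocks you actually crossed. Look at the raw traces at each position distinguishing the parents. Two alleles at several positions along a segment reveal a mixture that the consensus may conceal. One clean segment does not clear the others, because a second population could be another reassortant.

This comes first because limiting dilution does not guarantee a single founder. Digests examine few sites and can miss even a minority visible by Sanger sequencing, which needs roughly 15–25%. They also miss most mutations. Then continue as follows.

1. Find your detection limit. Blend A and B in known proportions, such as 1%, 5%, 10%, 20% and 50%, in both directions, and type each segment.

2. Work out how much hidden tolerant phage would explain your result. On a linear scale, f = (observed − low)/(high − low). Your lower bound gives (0.10 − 0.001)/(0.50 − 0.001), or about 0.20. A stock that is four-fifths fragile could therefore land just 0.7 log10 below A. Reject this explanation only if f is clearly above your measured limit. With regrowth or a saturating readout, far less could suffice.

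3. Plaque-purify again, and type and freeze several subclones. Differences among them point to a mixed stock.

4. List every sequence change relative to the parents. Subclones inherit their founder's mutations, so also test reassortants from independent crosses and the reciprocal, with S from B in an A background. Even separate crosses can share a variant already in a parental stock.

These are reasoned precautions. Evidence on how often mixtures occur is thin, and it does not establish that they change phenotypes, so let your subclones decide. Use your heading once survival reliably follows S. For now, write, "The detected genotype implicates S, although mixture and additional mutations have not been excluded."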